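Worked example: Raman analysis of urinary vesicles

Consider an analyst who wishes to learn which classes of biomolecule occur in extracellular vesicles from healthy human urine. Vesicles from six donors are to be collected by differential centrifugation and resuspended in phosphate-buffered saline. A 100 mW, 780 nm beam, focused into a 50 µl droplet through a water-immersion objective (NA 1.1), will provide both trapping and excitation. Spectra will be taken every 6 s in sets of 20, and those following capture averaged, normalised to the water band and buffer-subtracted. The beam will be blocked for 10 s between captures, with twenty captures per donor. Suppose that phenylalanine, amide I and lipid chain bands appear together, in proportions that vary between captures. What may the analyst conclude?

Phenylalanine and amide I bands indicate protein, while acyl chain bands indicate lipid. The first question is whether free protein or DNA could be mistaken for vesicle material. Individual molecules are too small to be held by this trap, and would need concentrations of roughly a milligram per millilitre to contribute appreciably, which is unlikely after pelleting and resuspension. Dissolved material would also give a steady background, whereas trapped material gives a signal that rises on capture and disappears on release. A protein aggregate could be trapped, but would not explain the accompanying lipid chain bands. Uromodulin, which co-sediments with urinary vesicles, may adhere and add to the protein signal, but is unlikely to account for all of it, since vesicle membranes are themselves rich in protein.

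A second question is what each capture represents. The focus can accumulate several small vesicles during a two-minute series, so a capture need not be one particle. This limits interpretation of the variation without altering which classes are present.

The analyst may therefore conclude that the trapped vesicle material contains both protein and lipid, in proportions that differ between captures. Those proportions should not be read as single-vesicle compositions, and undetected classes, such as nucleic acids, may simply lie below the detection limit.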